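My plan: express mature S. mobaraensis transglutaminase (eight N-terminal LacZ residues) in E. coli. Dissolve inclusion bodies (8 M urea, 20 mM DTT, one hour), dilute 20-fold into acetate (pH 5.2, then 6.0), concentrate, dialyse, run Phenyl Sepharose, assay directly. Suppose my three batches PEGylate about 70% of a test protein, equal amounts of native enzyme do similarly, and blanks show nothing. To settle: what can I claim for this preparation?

The readout responds to covalent attachment of PEG to the test protein, presumably through transfer of a glutamine acyl group to PEG-amine. If refolding had yielded no active enzyme, the protein would remain unmodified, as in the blanks, because PEG-amine does not couple appreciably by itself. Host contaminants from purified inclusion bodies are an implausible source of 70% conversion.

Carryover could hide activity, but could hardly imitate it. Dilution leaves 0.4 M urea and 1 mM DTT, and dialysis and chromatography lower both much further, so they are unlikely to unfold the substrate and expose extra sites. If ammonium sulfate is used on the column, residual ammonium could slow the reaction, but it evidently has not prevented substantial conversion.

The eight LacZ residues could conceivably disturb folding or obstruct the active site. However, they are not the natural inhibitory propeptide, and a severe defect is hard to reconcile with three batches performing like native enzyme. A modest kinetic difference could go unnoticed, since 70% may be a plateau set by the substrate or reaction conditions. A partly active preparation could reach that same endpoint given enough time. This limits claims about specific activity without undermining the demonstration of function.

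The supported claim is that this procedure reproducibly yields active transglutaminase, without proteolytic activation, that PEGylates this protein to an extent comparable to native enzyme under the conditions tested. Claiming equal specific activity would additionally require initial rates in matched buffer, and claiming identical site selectivity would require mapping the conjugates.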